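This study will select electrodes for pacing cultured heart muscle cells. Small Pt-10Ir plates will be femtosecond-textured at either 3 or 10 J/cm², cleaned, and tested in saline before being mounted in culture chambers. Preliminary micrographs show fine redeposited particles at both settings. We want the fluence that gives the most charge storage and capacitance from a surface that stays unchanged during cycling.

Cleaning will use a CO₂-snow jet. Giving every plate the same ethanol sonication would seem fair, but its penalty varies with fluence and could distort the ranking. Near 10 J/cm², one minute can remove chunks of texture as large as 5–10 µm without obvious damage. Snow applied afterward takes smaller pieces, up to 2–4 µm, with comparable stability.

Plates will be sprayed after texturing, at the mildest setting that clears nanoparticles in matched before-and-after micrographs. At 10 J/cm² we will add a group sprayed during lasing and record the energy transmitted through the jet.

At least three plates per condition, including uncleaned controls, will undergo 45 cycles in phosphate-buffered saline at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl. A condition qualifies if its surface changes much less than its control in SEM images.

Qualifying conditions will be ranked by one-cycle ∫|I|dt and Randles capacitance, each divided by geometric area. Support for this procedure is limited to brief saline testing, so we will image the plates again after use in culture.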